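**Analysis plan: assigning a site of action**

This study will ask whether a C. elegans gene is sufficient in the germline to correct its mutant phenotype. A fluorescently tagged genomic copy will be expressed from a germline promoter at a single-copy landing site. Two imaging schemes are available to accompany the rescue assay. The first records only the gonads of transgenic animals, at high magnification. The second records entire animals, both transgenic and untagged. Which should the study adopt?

We will adopt the second. Genomic rme-2 under the germline mex-5 promoter can give intestinal signal, so our construct carries a risk that gonad images would miss.

Both groups will be age-matched and imaged with identical settings in the tag's channel and one other. In gut cells away from the gonad, a clear excess only in the tag's channel will count as tag. If we find it, we will first try cDNA with synthetic introns at the same locus and repeat both assays. We will assign germline action only when rescue holds without gut signal.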